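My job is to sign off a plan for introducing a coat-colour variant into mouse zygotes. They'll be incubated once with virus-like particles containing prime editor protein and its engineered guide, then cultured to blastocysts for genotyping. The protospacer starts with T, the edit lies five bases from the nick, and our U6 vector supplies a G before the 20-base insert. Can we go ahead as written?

Going through the parts, I find one that serves the production step and yet travels with the finished product. That product gets a single short chance to act. With no fresh supply arriving, even a modest defect in the scarcest component could decide how much gets done.

The part is the vector's G. It helps transcription in the producer cells, but leaves the embryos with a 21-nucleotide spacer. Engineered prime editing guides already hold on to Cas9 relatively weakly, and the overhang probably worsens loading. It may slow target opening too. I'd expect any error to be towards fewer edited cells, so we might waste embryos and decide that particles don't suit zygotes.

This is only a suspicion for embryos. The known penalty, around three- to fivefold at some targets, applies to cultured cells and depends on sequence. Still, new oligos are cheap.

I'll hold the plan until we have 20-nucleotide spacers, one keeping the native T and one with G followed by positions 2–20. The native version needs a vector that contributes no G. For the other, our present vector needs just those nineteen bases. We'll produce both alongside the original and run replicated, particle-matched dose series in mouse cells, reading clean edits after three days. Then I'll check the better 20-mer against the 21-mer in a small embryo pilot, below saturation.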